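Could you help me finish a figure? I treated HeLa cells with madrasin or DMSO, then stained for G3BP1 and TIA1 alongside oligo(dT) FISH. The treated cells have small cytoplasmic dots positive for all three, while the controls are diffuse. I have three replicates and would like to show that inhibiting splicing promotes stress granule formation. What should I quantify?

Hold that conclusion. Your markers also label other assemblies, and splicing inhibition actually suppresses canonical granules, which granule-free controls cannot reveal.

First identify the dots, using arsenite granules as a positive control. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, scoring each by line profile. Separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot phosphorylated and total eIF2α. Expect madrasin dots to lack all three proteins, resist both drugs and form without extra phosphorylation. Judge these together, since noncanonical granules can fail individual tests. Call yours "stress-like granules". They have not been shown to result from splicing inhibition.

Then test assembly. Run vehicle and pladienolide B (0.5 μM, 6 and 24 h), each with and without arsenite (0.25 mM, final 30 min). Quantify the percentage of positive cells and granule area, nesting areas within experiments. Expect smaller granules early and almost none late. Confirm with SF3B1 knockdown and with thapsigargin as the stressor.

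For now, your figure shows only that madrasin induces puncta containing G3BP1, TIA1 and poly(A) RNA.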